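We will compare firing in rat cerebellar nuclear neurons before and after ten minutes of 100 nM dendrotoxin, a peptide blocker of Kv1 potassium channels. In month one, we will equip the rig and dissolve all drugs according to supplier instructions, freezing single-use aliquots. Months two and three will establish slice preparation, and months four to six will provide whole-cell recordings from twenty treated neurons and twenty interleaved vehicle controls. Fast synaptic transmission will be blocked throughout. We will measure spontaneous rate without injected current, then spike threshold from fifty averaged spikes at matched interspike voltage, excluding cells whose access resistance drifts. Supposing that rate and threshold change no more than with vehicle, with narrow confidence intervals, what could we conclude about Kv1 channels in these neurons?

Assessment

Unchanged firing could mean either that the channels contribute little or that they were never blocked. The dendrotoxin will spend roughly two to five months frozen in solution before use. It is a compact, disulfide-bonded peptide, and single-use aliquots avoid repeated thawing, so it may well keep. Still, dissolving it correctly does not guarantee months of potency, and any loss from a shared stock would affect all twenty treated cells alike.

After thawing, the peptide must pass through the reservoir, tubing and slice. At about 7 kDa, 100 nM is only 0.7 µg per mL, so 20 mL would contain 14 µg. Glass and plastic can bind around 0.1 µg of protein per square centimeter, so a hundred square centimeters could take much of that. The nominal dose is well above the low nanomolar concentrations needed for block, but this positively charged peptide also enters tissue slowly. Together, these losses risk leaving buried neurons underexposed at ten minutes. Vehicle controls and narrow intervals would not reveal this, because failed delivery looks exactly like vehicle.

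The recordings themselves are less worrying. Synaptic blockers remove most indirect effects, interleaved controls account for rundown, and matched voltage and access criteria protect the threshold measurement. Selectivity merely limits the wording, since alpha-dendrotoxin blocks channels containing Kv1.1, Kv1.2 or Kv1.6, and other forms also cover only part of the family.

As planned, a null result would support no firm conclusion about Kv1 channels. Failed block is not the likeliest outcome, but on a new rig it is too plausible to dismiss. The same aliquots, tubing and exposure should be tested at the start and end of the recording period on a known sensitive response, such as the low-threshold potassium current in the medial nucleus of the trapezoid body. If that current is blocked, the result would show with reasonable confidence that dendrotoxin-sensitive Kv1 channels contribute little to spontaneous rate or threshold under these conditions.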